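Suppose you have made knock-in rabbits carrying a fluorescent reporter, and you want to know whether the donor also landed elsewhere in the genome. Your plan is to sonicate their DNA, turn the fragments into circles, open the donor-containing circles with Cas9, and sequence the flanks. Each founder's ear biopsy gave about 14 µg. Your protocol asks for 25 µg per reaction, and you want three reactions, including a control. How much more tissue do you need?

You may need none. That 25 µg is there to produce 250 ng of circles, so it assumes 1% recovery. But you are making the same circles used in CIRCLE-seq off-target screens, and their yield can depend strongly on fragmentation. Sonication can fall well below 1%. Fragment with enzymes and you may keep several percent, which brings a biopsy within reach.

Why might that be? One untested idea is that sonication damages ends. Every surviving fragment needs two adapters, so halving ligation efficiency quarters your yield, even when the sizes look perfect. The evidence for the gain is slim, which is why you begin with a pilot.

Put 3.5–4 µg in buffer without EDTA, which would inhibit the enzymes. Digest it to about 300 bp with a kit such as KAPA HyperPlus, choosing the time from a time course on spare DNA extracted the same way. Repair the ends, A-tail them, and attach the uracil-containing stem-loop adapter. Use lambda exonuclease and exonuclease I to remove anything incompletely ligated. Treat with USER and polynucleotide kinase, circularize at 5 ng/µL, and finish with Plasmid-Safe DNase.

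Now comes the decision. Circle mass over input mass is your recovery, and 750 ng over recovery is the input for three reactions. With 14 µg, you need roughly 5.4% or better. Go back to the rabbit only if you fall short.

Next, use guides near each end of the donor, cleaving 250 ng in 100 µL with Cas9 and guide at 90 nM each. Build the libraries, sequence them, and map the flanks to the genome. Look closely at strange reads, because enzymatic fragmentation can join neighboring sequences from opposite strands. Confirm every hit by junction PCR, as fewer than half may hold up.

Finally, an empty list does not clear a founder. Repeats and long homology arms can defeat short reads, and you will miss insertions that lack your guide sites.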